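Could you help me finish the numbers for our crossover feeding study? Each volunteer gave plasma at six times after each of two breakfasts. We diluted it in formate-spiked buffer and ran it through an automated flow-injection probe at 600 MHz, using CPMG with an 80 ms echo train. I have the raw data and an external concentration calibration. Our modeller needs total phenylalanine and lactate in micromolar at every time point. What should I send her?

Send linewidth-corrected estimates. In a flow cell, just as in a tube, rapid binding to protein hides CPMG signal and widens the surviving peak, so areas alone underestimate totals.

1. Run protein-free standards through that probe, matching buffer, temperature and apodization.
2. At every time point, measure each metabolite's half-height linewidth in Hz and subtract its standard's.
3. Remove shimming differences by also subtracting formate's sample-minus-standard width.
4. Calculate total = visible × (1 + 0.567 × remaining width).

The slope was obtained at your settings but on a single instrument, so verify it with certified reference plasma.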